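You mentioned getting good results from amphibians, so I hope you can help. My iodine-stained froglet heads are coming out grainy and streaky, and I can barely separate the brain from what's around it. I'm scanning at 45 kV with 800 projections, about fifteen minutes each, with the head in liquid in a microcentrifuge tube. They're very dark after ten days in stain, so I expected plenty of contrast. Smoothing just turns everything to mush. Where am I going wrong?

My best bet is that too few X-rays are getting through heavily stained heads at 45 kV. Try 70 to 90 kV with 0.5 mm aluminium, 1,600 projections and about an hour's scanning. Replace the liquid with a scrap of damp tissue, seal the tube, and wedge the head with foam, since movement also causes streaks.

Check one raw projection first, aiming for at least 20% transmission through the head.

If everything then looks uniformly bright, it's overstained. Soak it in your stain's solvent for a day or two, and try three days in 1% Lugol's next time. If a sharp front surrounds a dim brain, iodine hasn't penetrated, however dark the skin, so nick the braincase and restain. Doubled edges mean movement or a misaligned rotation centre.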